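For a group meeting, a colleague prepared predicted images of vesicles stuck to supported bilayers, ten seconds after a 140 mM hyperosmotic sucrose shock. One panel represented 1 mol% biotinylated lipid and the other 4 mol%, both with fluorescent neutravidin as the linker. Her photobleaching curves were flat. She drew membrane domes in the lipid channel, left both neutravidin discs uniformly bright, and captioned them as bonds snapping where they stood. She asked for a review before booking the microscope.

Most people would start from the flat curves and hold the linkers fixed, as she did. Those curves, however, describe unloaded bonds. A growing dome stretches bonds, and the resulting chemical potential gradient moves them much more forcefully than diffusion can. Even the 4 mol% layer should yield.

Both panels therefore need a dark hole under every dome. She should omit bright rims and enlarge each footprint by about the area of its holes. The remaining brightness should be multiplied by initial area over remaining adhered area, a ratio that may be close to one.

The panels should also differ. Size and spacing follow √(αz/K), where α is Darcy water mobility, z is gap height and K is water permeability. Dense packing lowers α and slows solute entry, so the 4 mol% disc needs fine holes near its border, and the 1 mol% disc needs larger, more widespread ones. This scaling has only qualitative experimental support.

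At the microscope, she should overlay holes and domes and integrate background-subtracted neutravidin intensity. Her breakage caption would need a loss exceeding photobleaching.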